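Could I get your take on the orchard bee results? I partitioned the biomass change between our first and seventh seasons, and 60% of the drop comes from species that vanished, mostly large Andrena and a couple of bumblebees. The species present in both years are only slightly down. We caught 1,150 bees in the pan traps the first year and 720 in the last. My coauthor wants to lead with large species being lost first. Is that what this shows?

Not yet, and I wouldn't lead with it. You caught 37% fewer bees, so some scarce species would drop off the list even if every species had declined equally. The partition counts those as losses, and heavy species dominate that term because one bumblebee can outweigh dozens of small halictids. Pan traps also catch bumblebees poorly, so their absence is weak evidence.

The quickest check is how many of each vanished species you caught in the first year. Under an even decline, a species with one expected catch originally would be missed about half the time, and one with three about 15% of the time. Going from twenty to none is much more persuasive. Check where the 430 missing bees came from, too. If most belonged to the shared species, their modest biomass drop may conceal a shift towards larger bees.

Then pool the two years, randomly reallocate individuals into samples of 1,150 and 720, and rerun the partition 1,000 times or so. Compare your observed loss term, and the mean mass of the vanished species, with those distributions. Report gains alongside losses. Bees cluster in traps, so treat a marginal result cautiously.

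That shuffle tests for uneven decline, but subtracting it as noise would remove real decline too. For a noise baseline, provided effort was constant, randomly split each season's bees into two halves and partition one against the other. Then compare those same halves between seasons, and see whether losses grow beyond that zero-year level as the gap lengthens. Clustering may make the baseline too low, so check it against replicate traps if you kept them separate.

The better test of your coauthor's idea uses all seven seasons, if you have them. Fit a negative binomial mixed model of counts with a year by log body mass interaction, random intercepts and slopes for species, a random effect for season, and an offset for trapping effort. A negative interaction that survives dropping the bumblebees would support larger species declining faster. "Lost first" also needs them to disappear earlier and stay absent. Compare trapping dates with bloom as well, since an early spring can shift Andrena flight outside your sampling window, and heavy blossom draws bees away from pans.

For now, I'd lead with the lower catch and biomass, and say that several large species were not recorded in the final season. If the size effect holds up, your coauthor has a headline.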